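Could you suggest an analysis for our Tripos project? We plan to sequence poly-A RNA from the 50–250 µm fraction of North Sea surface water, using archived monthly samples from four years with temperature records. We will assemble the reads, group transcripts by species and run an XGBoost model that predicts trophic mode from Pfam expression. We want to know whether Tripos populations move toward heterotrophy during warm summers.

Most people would bin against one reference and plot the calls against temperature. For Tripos in this size fraction and region, however, the calls differ for short periods between EukProt and an extended PhyloDB, with everything else unchanged. Noctiluca differs for a whole season. A brief summer shift is just the kind of result that the other reference could contradict, so settle that before looking at temperature.

1. Bin one assembly twice, against EukProt and against PhyloDB extended with local species. Confirm that both contain your Tripos species. Use identical settings, for which greater than 90% identity is a workable cutoff, though not a demonstrated optimum.
2. For each bin and sample, keep the model's selected Pfams, enter zeros for missing ones and apply the scaler from training.
3. Classify only profiles expressing more than 800 of those Pfams. Take the monthly majority call separately for each database and year.
4. Compare the calls in every sample where both bins are classifiable. Describe matches as stable across these two references. For mismatches, give both calls and leave the mode unresolved, because the comparison cannot identify the correct one.
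5. Sum each bin's expression for photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy. Compare these totals and the known biology of Tripos with the calls. Matching calls can still conflict with expression, as when blooming Phaeocystis is called heterotrophic by both routes while expressing photosynthesis and carbon fixation genes. The totals inherit each database's assignments, so they can expose a conflict but cannot choose a reference.

Showing that the cells really eat more would require feeding measurements. For this paper, relate a predicted shift to summer temperature only if both databases show it and the pathways fit. Otherwise, report the warming question as unresolved and show both series.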